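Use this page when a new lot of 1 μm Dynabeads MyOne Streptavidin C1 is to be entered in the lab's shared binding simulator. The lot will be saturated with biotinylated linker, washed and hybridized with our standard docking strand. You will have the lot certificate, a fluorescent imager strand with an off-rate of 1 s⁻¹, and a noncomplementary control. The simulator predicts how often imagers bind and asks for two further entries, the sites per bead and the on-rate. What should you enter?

Enter a measured count. On C1 beads loaded this way, DNA-PAINT (imaging of transient imager binding) detects about a thousandfold fewer sites than nominal capacity, so the certificate would grossly overpredict events.

1. Film beads and control at 500 pM imager for 30 minutes with 100 ms frames. Use inclined illumination and an astigmatic lens to capture whole beads, and dilute if spots overlap.
2. Isolate beads by DBSCAN clustering and reject misshapen clusters. Report the fraction resembling background so that dark beads aren't overlooked.
3. Merge consecutive-frame localizations, splitting groups farther apart than the mean lateral uncertainty, because one visit spans several frames. Subtract control background to get E events.
4. Estimate N ≈ E/(on-rate × concentration × duration). With the DNA origami on-rate of 10⁶ M⁻¹ s⁻¹, these settings give E/0.9.
5. Simulate binding until N reproduces each bead's E. Unlike raw counting, this stays consistent across imager concentrations on these beads.
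6. Because N could understate the true strand number, label it origami-equivalent accessible sites, and enter it with that same on-rate.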